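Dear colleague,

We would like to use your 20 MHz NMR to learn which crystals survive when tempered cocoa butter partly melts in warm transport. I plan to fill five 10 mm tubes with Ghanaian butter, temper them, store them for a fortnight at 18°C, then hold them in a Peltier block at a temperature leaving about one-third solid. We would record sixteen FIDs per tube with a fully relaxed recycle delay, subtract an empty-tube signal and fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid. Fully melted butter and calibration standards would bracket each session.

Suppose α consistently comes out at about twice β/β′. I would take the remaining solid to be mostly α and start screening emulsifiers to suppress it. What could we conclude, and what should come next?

Before interpreting that ratio, I would ask whether α could exist at your holding temperature. Tempered cocoa butter stored for a fortnight at 18°C should be predominantly form V, a β polymorph. Leaving one-third solid would require roughly 30 to 33°C, whereas α melts in the low twenties or below. Warming should leave the most stable, highest-melting crystals. Some α could form after sharp cooling, but a steady warm hold provides no obvious route to it.

So how could the fit repeatedly report mostly α? The FID reflects proton dipolar coupling and mobility, and assigning its components to polymorphs is an assumption. Near melting, motion and disorder in β crystals or at their surfaces may weaken the oscillation that the damped sinc describes. The Gaussian can then absorb signal from those same crystals. The two functions also overlap strongly at early times, some of which are lost in the receiver dead time, so their amplitudes can trade off while the residuals remain small.

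Your checks would not catch this. Melted butter tests the liquid response, ordinary standards test instrument calibration, and the empty tube removes background. None contains known β crystals surrounded by warm oil. Sixteen FIDs and five tubes would simply reproduce the misassignment precisely. Saturation is not a concern with full relaxation, and modest cooling during transfer is unlikely to turn two-thirds of the solid into α. Small amounts of high-melting saturated fat could not supply that much either.

I would conclude only that the Gaussian takes about two-thirds of the fitted solid signal, and I am highly confident that calling it α risks sending you after the wrong crystals. The total solid estimate should remain useful. Before any emulsifier screening, run wide-angle X-ray diffraction on identically treated butter held at the same temperature. A single line near 4.15 Å would support α, while a strong line near 4.6 Å would indicate β, which is what I expect.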